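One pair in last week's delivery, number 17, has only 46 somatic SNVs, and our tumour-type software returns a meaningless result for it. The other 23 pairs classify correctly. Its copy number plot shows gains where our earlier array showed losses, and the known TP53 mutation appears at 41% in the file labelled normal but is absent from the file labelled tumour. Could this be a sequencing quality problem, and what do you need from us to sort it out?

This is almost certainly a tumour and normal swap in pair 17. Poor sequencing wouldn't put the known TP53 mutation at 41% in the normal and remove it from the tumour. Reversed labels also explain the inverted copy number and the 46 SNVs, because the real mutations get discarded as germline, leaving the classifier almost nothing to use.

The fix is to rerun SNV, structural variant and copy number calling with the roles reversed, then reclassify. Editing the labels in the existing VCF won't recover the missing calls. Expect a count typical of that tumour type, usually thousands, with TP53 called somatic and copy number matching your array.

Please send the sample manifest, tube or plate IDs, exact TP53 variant and earlier array data, including genotypes if available. A SNP fingerprint will confirm that both files belong to the right patient, and the records should show where the swap happened.

Depth in both files needs checking too. If the tubes were swapped before sequencing, the real tumour may have only the normal's coverage, say 30x instead of 60x or more, and may need a top-up. If the fingerprints disagree or the rerun still looks wrong, the fallback is resequencing from fresh, verified aliquots.

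Hold the current result for 17 until then, and carry on with the other 23.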